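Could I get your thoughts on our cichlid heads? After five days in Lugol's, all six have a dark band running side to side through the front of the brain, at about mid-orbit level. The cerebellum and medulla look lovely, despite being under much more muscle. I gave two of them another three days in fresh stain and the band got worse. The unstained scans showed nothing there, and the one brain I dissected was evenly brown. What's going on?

This is almost certainly a beam hardening artefact cast by the lenses. They take up a great deal of iodine, so rays passing through both are heavily filtered, sometimes almost blocked, and the reconstruction puts a false dark band between them. More staining made the lenses denser and the band worse. Your evenly brown brain and well stained hindbrain both argue against poor penetration, so the tissue is probably fine.

To confirm it, open a horizontal slice and see whether the band lines up with the two lenses and crosses tissue boundaries. Then look at the projection in which the eyes overlap. If transmission there is below roughly 10%, you are also running short of photons.

Take the heads out of the stain, remove both lenses from one and rescan it before doing the rest. Keeping the head moist, make a small incision at the corneal margin, cut the ligament and muscle holding the lens, and lift it out without pulling. Leave the eye cups in place so the optic nerves and brain are undisturbed.

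If the eyes must stay intact, or some banding remains, rescan with a harder beam. I'd start at 90 to 100 kV with 0.1 to 0.25 mm of copper, or 1 mm of aluminium for small heads, with a fresh flat field and longer exposure to recover the counts. Mounting matters at least as much. Tilt the head so that one eye sits wholly above the other along the rotation axis, usually by 45° or more. No ray then passes through both eyes, which should remove most of the band, though you may need a slightly wider field of view.

If it persists, leach out some iodine in PBS for a day or two, checking with quick scans because the brain will fade too. Stronger beam hardening correction may improve your existing scans, but I wouldn't trust boundaries or intensities within the band.

For the next batch, remove the lenses before staining, or try half-strength Lugol's if they must stay. Stop as soon as a test scan shows the brain stained through.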